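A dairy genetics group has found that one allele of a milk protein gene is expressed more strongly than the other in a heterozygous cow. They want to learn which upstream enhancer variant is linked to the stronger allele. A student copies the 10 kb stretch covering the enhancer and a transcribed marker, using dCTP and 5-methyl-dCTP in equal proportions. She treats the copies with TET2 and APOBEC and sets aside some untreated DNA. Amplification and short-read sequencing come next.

Long DNA converted with TET2 and APOBEC can amplify poorly or not at all with standard nucleotides, yet amplify efficiently when 5-methyl-dCTP is present.

**1. Which nucleotides should the student use, and why?**

She should start with 100 µM 5-methyl-dCTP and 100 µM dCTP, alongside dATP, dGTP and dTTP at 200 µM each. Dropping the methylated nucleotide because it has already created the patterns risks leaving her without any product joining enhancer to marker. Keeping it cannot rewrite those patterns, as it pairs with G and no further deamination follows. Why it helps is unknown.

**2. How should she run the reaction and judge it?**

She needs a long-range polymerase that tolerates uracil and accepts 5-methyl-dCTP, plus primers whose sites are unchanged or predictably changed by conversion. Her 50 µl reaction holds the nucleotides, template, enzyme, 1× buffer, roughly 2 mM total magnesium and 0.3 µM of each primer. Following two minutes at 94 °C, she repeats 94 °C for 15 seconds, annealing for 30 seconds and 65–68 °C for 10–15 minutes, denaturing more strongly if needed.

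Neither the size of the benefit nor the ideal ratio is settled, so she also runs an ordinary-dNTP control. Gel samples taken between 15 and 30 cycles reveal the fewest cycles that supply enough 10 kb DNA. If neither tube does, she varies the methylated fraction and then the extension temperature.

**3. How does the product answer the expression question?**

She sequences at 100-fold coverage or more per template, checks for about 40–60% cytosine conversion, and assembles reads that share patterns. Reads from the untreated DNA restore the original bases. She discards chimeras, recognized by haplotype switches, and merges at least ten templates per haplotype to remove individual errors. The consensus bearing the more highly expressed marker shows the linked enhancer variant, although linkage alone does not prove causation.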